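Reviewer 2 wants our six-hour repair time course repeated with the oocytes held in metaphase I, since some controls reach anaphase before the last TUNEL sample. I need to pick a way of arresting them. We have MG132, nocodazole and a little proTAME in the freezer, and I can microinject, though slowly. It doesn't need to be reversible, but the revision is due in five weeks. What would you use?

I'd use proTAME, provided a pilot shows your stock is sufficient. It inhibits the APC/C, holding oocytes in metaphase I with a spindle while leaving the proteasome working. Assuming these are mouse oocytes, try 5, 10 and 20 µM, added a couple of hours before the earliest anaphase and kept in throughout. Use the lowest dose that holds for the full six hours. Small volumes will stretch your supply, but use a humidified dish without oil to avoid losing drug into it, and order more now.

MG132 arrests reliably at about 10 µM, but it depletes free ubiquitin and impairs damage signalling and repair, so it could change the very thing you are measuring. Nocodazole holds oocytes through the spindle checkpoint, but gives a prometaphase-like state and can allow slippage. Avoid it here above all because it can make impaired repair look like faster repair. Damaged bivalents recovering without microtubules become disorganised, and TUNEL falls while breaks persist, probably because the labelling enzyme can't reach them. Drug-only and time zero controls would both miss this.

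If proTAME leaks, I'd inject mRNA for non-degradable cyclin B1 (Δ90) at the GV stage, allowing two to three hours of expression in milrinone or IBMX before release. It maintains high CDK1 activity and is a well-established block, though you should check that homologues stay paired at your dose. Slow injection makes a full time course laborious, so restrict it to time zero, one intermediate point and six hours. Get the construct in hand during the pilot so the fallback is ready.

Use week one to test arrest in undamaged oocytes, as these are the likeliest to escape. Score chromosomes as well as polar bodies, since anaphase can occur without extrusion, and check that the drug alone doesn't raise TUNEL. That leaves weeks two to four for three replicates and the last for writing.

In the experiment itself, give every group the same proTAME and DMSO exposure, and report the percentage still in metaphase I at each time. Check that damaged bivalents keep their cruciform shape through recovery before comparing intensities. Include a damaged group without proTAME at an early point, before anyone reaches anaphase, to show that the arrest hasn't altered the repair rate.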